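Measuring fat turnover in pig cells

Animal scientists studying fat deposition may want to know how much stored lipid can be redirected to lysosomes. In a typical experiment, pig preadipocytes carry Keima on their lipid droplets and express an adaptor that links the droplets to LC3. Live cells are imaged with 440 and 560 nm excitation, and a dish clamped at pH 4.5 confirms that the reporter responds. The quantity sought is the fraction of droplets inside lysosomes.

Keima reports acidity, and lysosomes forced to take up lipid can become less acidic. The reporter may therefore miss the most droplets where delivery is greatest. A pH 4.5 clamp cannot reveal this, because it imposes the acidity that those lysosomes may lack. Sensitivity must be measured in the loaded lysosomes themselves.

Begin with an expression-matched adaptor unable to bind LC3 as the baseline, since a perilipin-derived targeting domain can itself increase storage. Segment droplets on the summed channels, subtract background, and calculate R = I560/I440. Set one cutoff for all conditions at the 99th percentile of ratios in neutralized cells, and display the full distributions.

The decisive step is to locate droplets without relying on pH. Image a neutral lipid stain and tagged LAMP1 in spectrally separate channels, and score enclosure in three dimensions. Do not require LysoTracker staining, which also depends on acidity. In each condition, find the fraction above the cutoff among enclosed droplets (s), free droplets (b), and all droplets (p). Then calculate:

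Fraction inside lysosomes = (p − b)/(s − b).

When s approaches b, use the enclosure counts directly. Without enclosure data, report only an acidified fraction.

Next, compare the pH around enclosed droplets between conditions using clamps from pH 4.5 to 7.5, and avoid brightness corrections that assume pH 4.5. Starvation cannot separate acidification from autophagy, since it stimulates both.

Finally, test whether lysosomes expel their cargo. After about six hours, measure surface LAMP1 on unpermeabilized cells and triglyceride in cells and serum-free medium. Secretion caused by lysosomal exocytosis should disappear on knocking out TRPML1 or SYT7. Where export occurs, images understate cumulative delivery.

The evidence comes mainly from synthetic tethering in cell lines with uncalibrated dyes, and the undercount has not been measured. If s proves high in every pig cell condition, simple thresholding is adequate.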